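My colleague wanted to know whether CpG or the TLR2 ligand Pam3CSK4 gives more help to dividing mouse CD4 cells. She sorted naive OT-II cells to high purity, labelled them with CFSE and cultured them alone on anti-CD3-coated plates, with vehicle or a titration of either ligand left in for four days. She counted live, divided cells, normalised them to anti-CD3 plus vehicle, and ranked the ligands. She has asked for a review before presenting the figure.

A hurried ranking of TLR ligands can mistake suppression for weak stimulation when the wells contain GM-CSF marrow dendritic cells. Under TLR7 or TLR9 stimulation, those cells produce enough nitric oxide and prostaglandin E2 to halt T cell division. Such cultures call for L-NMMA and indomethacin, singly and together, because blocking nitric oxide alone recovers little.

Here, however, sorted T cells were stimulated by antibody on plastic. The dendritic cells that would supply the suppressors are missing, so there is no reason to repeat the work with inhibitor arms. Her ordinary analysis suits her question.

She should keep dividing the live, divided count at each dose by the anti-CD3 plus vehicle count from the same mouse. The figure should show the full dose curves and the variation between mice, with sort purity and viability reported as usual. She should also confirm that the anti-CD3 dose leaves room for an increase. She can then present the ranking as a comparison of direct effects on T cells, without extending it to adjuvant performance in animals.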